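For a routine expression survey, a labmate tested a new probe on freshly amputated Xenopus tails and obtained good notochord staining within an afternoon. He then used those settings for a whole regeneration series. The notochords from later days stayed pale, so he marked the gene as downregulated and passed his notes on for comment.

He chose the wrong specimens for his test run. Fresh stumps offer reagents an open end, whereas a day's healing covers that entrance. His pale notochords could still contain the transcript.

I would ask him to redo the optimization with healed tails. For one- and two-day stumps, he should lengthen proteinase K treatment to 15 minutes, spend 10 minutes on each wash in PBS with 0.2% Tween, and leave them in BM Purple with levamisole for around 24 hours. An enzyme concentration of 10 µg/mL at room temperature is a reasonable first try, provided the wound epithelium and blastema survive. Rising colour in matched sense controls means he should stop sooner. Fresh stumps remain useful as positives, with some receiving the longer schedule too.

That schedule comes from one laboratory's qualitative experience and is not known to equalize penetration. Before writing "downregulated", he needs agreement from a reporter or from sections cut before hybridization, since a difference in whole-mount shade is insufficient.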